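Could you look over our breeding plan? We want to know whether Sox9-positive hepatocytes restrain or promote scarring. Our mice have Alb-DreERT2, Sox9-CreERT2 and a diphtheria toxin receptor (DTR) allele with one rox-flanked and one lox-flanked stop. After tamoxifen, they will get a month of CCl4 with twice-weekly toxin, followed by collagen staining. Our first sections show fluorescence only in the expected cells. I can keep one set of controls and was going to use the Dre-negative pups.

Keep the Cre-negative pups that carry Alb-DreERT2 and DTR instead, and give them exactly the same tamoxifen, toxin and CCl4 as the ablation group.

After tamoxifen, most of their hepatocytes depend on the lox-flanked stop alone, just as in your experimental mice. If that stop occasionally fails, a month of toxin can injure enough cells to add collagen. In Dre-negative pups, most hepatocytes retain both stops. Comparing against them could suggest that Sox9-positive cells restrain scarring even if they do nothing. Your clean images cannot settle this, because receptor levels too low to give visible fluorescence may still be lethal.

This explanation rests on little evidence, so test it in your colony. Put Cre-negative carriers through the whole schedule minus CCl4, with or without toxin, and assess ALT, dying cells and collagen. Then use the shortest course that depletes your target.

In the main experiment, score zones separately, watching for control scarring outside the pericentral region. State that the Sox9 driver and its recombinase effects were not matched.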